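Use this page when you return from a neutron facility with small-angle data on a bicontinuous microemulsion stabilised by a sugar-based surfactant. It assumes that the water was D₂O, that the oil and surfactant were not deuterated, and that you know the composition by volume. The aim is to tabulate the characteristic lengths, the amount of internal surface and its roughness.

1. Test for a plateau before believing any tail fit. Subtract an independently constrained background, fit I = Kq⁻⁴exp(−q²t²), and display q⁴exp(q²t²)I against q. A shoulder or rise that resists plausible changes to background and t means failure, however good the fit looks. Keep the full window. Salt-free, deprotonated di-rhamnolipid may never flatten.

2. Fit the peak by Teubner–Strey for the period d and correlation length ξ, which provide a separate yardstick.

3. Find S/V = πφ(1−φ)K/Q, using the oil fraction φ of oil plus water and one consistent treatment of Q = ∫q²I dq.

4. See whether (d/2)(S/V)/[φ(1−φ)] exceeds the expected 6–7. Extra high-q scattering can push S/V up and the roughness t down even when a plateau exists. Bulky headgroups are the likely but unconfirmed cause, which contrast variation could probe.

5. Enter S/V and t as apparent for flat curves, since small t need not mean a sharp interface. For other curves, leave t blank and omit S/V or mark it as probably overestimated. Always list d and ξ.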